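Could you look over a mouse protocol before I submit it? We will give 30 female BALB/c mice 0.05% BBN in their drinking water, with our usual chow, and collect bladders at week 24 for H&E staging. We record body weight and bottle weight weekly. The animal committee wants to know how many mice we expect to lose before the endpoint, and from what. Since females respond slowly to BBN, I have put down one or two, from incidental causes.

That estimate is too low and misses the likeliest cause, invasive urothelial carcinoma of the renal pelvis or ureter. On this regimen, expect it in nearly nine of ten evaluable BALB/c females by weeks 17–20, with bladder cancer in a fifth or fewer. Bladder sections alone would make cancer deaths look like toxicity.

Tell the committee that perhaps a third could die early, probably from upper tract cancer, subject to necropsy. Then revise the protocol:

1. Move the endpoint to about week 17, and check weight, hunching and hematuria from the first month.
2. Take both kidneys, both whole ureters and the bladder from every mouse, including any found dead. Section the pelves and ureters however normal they look, alongside untreated controls.
3. Keep to one recorded chow, because diet can change the tumor site.
4. Confirm that declining mice drank normally and have invasive upper tract tumors. Otherwise, seek another cause.

These figures rest on limited evidence, so run a pilot with your supplier and chow. If you need bladder tumors, order C57BL/6 males.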